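In fluorescence polarization assays on short DNA without competitor DNA, a GST fusion carrying three methyl-binding MBD1 domains shows little or no methylation preference at 150 mM NaCl but discriminates well at 300–400 mM. Testing only at physiological salt would therefore reject a useful methyl-binding protein, or "reader". Results differ between labs, so check with your own materials.

One possible explanation is that extra domains strengthen nonspecific binding, which salt suppresses.

On one plate, titrate reader from low nanomolar to several micromolar against both probes you want to distinguish, at 150, 300 and 400 mM NaCl. Use roughly 10–20 nM fluorescent probe in 20 mM HEPES, pH 7.4.

- If the curves separate well at 150 mM, keep that salt concentration.
- If they separate only at higher salt, use that.
- If they never separate, check the protein and probes, then try less probe, competitor DNA or another construct. Whether competitor can replace high salt isn't established.

Choose a reader concentration giving a wide signal gap, and confirm linearity with mixtures containing 0–100% preferred probe. These final concentrations are workable starting points and use a large excess of reader.

| Comparison | Reader | NaCl |
|---|---|---|
| Fully methylated versus hemimethylated (one-strand) DNA | 1.5 µM tandem GST-MBD1 | 400 mM |
| Fully methylated versus fully hydroxymethylated DNA | 0.5 µM tandem GST-MBD1 | 300 mM |
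| m6A-methylated versus unmodified RNA | 0.75 µM GST-YTHDF1 domain | 250 mM |

All three give an almost perfectly linear response. YTHDF1 shows over hundredfold selectivity, with or without GST.

To measure activity of the methyltransferase DNMT1, one workable recipe is to run the reaction without NaCl, add an equal volume of 3 µM tandem reader in 800 mM NaCl, and read after 10–15 minutes. The salt also removes enzyme binding to the probe, which would otherwise distort the signal.

Single MBD1 and YTHDF1 domains also lose selectivity at low salt, but already prefer methylated probes at 150 mM. The usual salt is therefore fine for simply showing their preference, though single MBD1 discriminates too weakly for this activity assay. Omit NaCl to measure probe binding by DNMT1 itself. Reader-free methods such as HPLC need no high-salt step.

The salt requirement isn't established for other tandem readers, other probe sequences, or pull-downs without competitor. In those cases, run a salt series first and choose the concentration that best separates your targets while retaining a strong signal.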